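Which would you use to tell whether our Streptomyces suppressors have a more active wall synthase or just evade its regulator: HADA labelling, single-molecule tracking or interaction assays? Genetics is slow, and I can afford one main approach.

I'd use HADA labelling, provided you can compare parent and suppressors with the regulator absent or uninduced. Assuming it is an inhibitor, a more active synthase should label more even without it, whereas an evader should look normal without it and simply keep labelling when it is present. With the regulator present, both give the same answer. HADA also needs no tagged strains.

Start with young, dispersed hyphae and 0.25 to 0.5 mM HADA for two to five minutes, checking in a short time course that the signal is still rising. Stop with ice-cold 70% ethanol, wash in PBS and image promptly with identical settings. Measure about 100 tips or septa, wherever your synthase acts, in each of three independent cultures, and treat the cultures as your replicates. Include an unlabelled control for autofluorescence and, if you have one, a known hyperactive allele.

HADA reports transpeptidase activity, including remodelling, so other enzymes can mask a change in yours. Increased labelling is therefore more persuasive than no difference. Measure tip extension or septation alongside it, and check synthase levels if you have an antibody, since more enzyme can mimic faster enzyme.

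I'd switch to interaction assays if removing the regulator means months of strain building, or if the mutations cluster on a likely binding surface. Bacterial two-hybrid runs in E. coli and takes a couple of weeks. Use quantitative β-galactosidase readings, with another partner to show that each mutant fusion works. Selective loss of regulator binding supports evasion, but retained signal doesn't establish hyperactivity, since full-length proteins can still give a signal when recruitment in the native cell is lost. If the regulator is membrane-anchored and the mutations cluster in one transmembrane helix, also test its transmembrane segment alone, which may expose the defect if it binds the wild type. If you can tag the regulator, check whether it still reaches tips or septa in the suppressors.

Single-molecule tracking gives the most enzyme-specific view, through the speed and fraction of processively moving molecules. It needs a functional fusion in every background, though, so I'd choose it only if those strains and an experienced collaborator are already available.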